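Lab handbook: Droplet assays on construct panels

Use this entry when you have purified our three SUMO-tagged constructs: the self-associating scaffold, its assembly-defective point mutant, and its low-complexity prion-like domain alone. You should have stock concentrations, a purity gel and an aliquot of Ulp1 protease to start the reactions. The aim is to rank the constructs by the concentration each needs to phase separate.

1. Concentrate weak constructs while tagged, aiming for a series reaching at least 300 µM, because their thresholds may be high.
2. Add Ulp1, seal immediately and keep the temperature steady, so that drying cannot raise the concentrations. Check digestion on a gel.
3. **Wait at least 12 hours, and score the whole panel together.** Weak constructs may take 10–12 hours to condense after losing their tags, even while looking monomeric by size exclusion. An afternoon reading can make them seem incapable of condensing.
4. Reimage at 24 hours, and later if more dilute wells keep turning positive. The suggested wait comes from a single protein family and does not guarantee equilibrium.
5. Inspect late objects for roundness, since fibrils and aggregates also grow overnight.
6. Record the highest clear and lowest positive concentrations as bracketing an apparent threshold. Include time, temperature and buffer, since each affects it.
7. If you have only early images of clear wells, enter the imaging time and "threshold undetermined." Those wells may yet condense, so they support no bound or fold change.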